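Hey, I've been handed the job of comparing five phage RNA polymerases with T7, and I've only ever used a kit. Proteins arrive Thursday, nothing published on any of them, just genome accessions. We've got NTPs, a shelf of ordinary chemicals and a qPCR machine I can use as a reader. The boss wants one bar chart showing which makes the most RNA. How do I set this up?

Give each enzyme its own promoter ahead of the same transcribed sequence, then measure RNA with a dye. They may not recognize T7's promoter, so templates are today's job.

1. Search each genome for a roughly 20-base motif repeated between genes, especially before the capsid gene. MEME or PhagePromoter will help.
2. Order two or three candidates per enzyme, plus T7's, as primer tails for amplifying one 500-base-pair fragment. Keep each promoter's first few transcribed bases. Also order RiboGreen, DNase I and RNase inhibitor.
3. Set up 20 µL reactions with 40 mM Tris pH 8, 15 mM magnesium chloride, 2 mM spermidine, 5 mM DTT, 2 mM each NTP, inhibitor, 200 ng purified template and 100 nM polymerase. Run a second set with 40 mM MES pH 6.5 replacing Tris, since some phage polymerases make severalfold more RNA there and you can't predict which. Check pH with NTPs and magnesium present. Use standalone T7 of known concentration if possible, and include no-enzyme controls.
4. Incubate for two hours at 30 and 37 °C, then treat with DNase, because the dye also detects DNA.
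5. Dilute 1:100 and 1:1,000 or further in TE pH 7.5, and read with RiboGreen in the SYBR channel at 25 °C against an RNA standard curve.
6. Check product size on a denaturing gel, then repeat each enzyme's best condition on three days.

Plot micrograms per reaction with individual points, labelling the promoter, pH and temperature. Mark any blank as "not detected under these conditions", and try another promoter before writing that enzyme off.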